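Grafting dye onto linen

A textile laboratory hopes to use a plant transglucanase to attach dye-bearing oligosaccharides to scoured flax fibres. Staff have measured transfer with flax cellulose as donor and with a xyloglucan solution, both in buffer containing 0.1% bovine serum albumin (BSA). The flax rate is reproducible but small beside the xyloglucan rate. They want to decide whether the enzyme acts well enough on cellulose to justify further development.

Consider what produces each rate. Let E be the amount of active enzyme and b the BSA concentration. In a simple model, enzyme moves freely among dissolved chains, giving

soluble rate = kS × E.

On flax, enzyme may stick where it lands and reach few chains. If f(b) is the fraction still working effectively, then

flax rate = kF × E × f(b).

Here kS and kF describe transfer on each material as prepared. Division gives

measured ratio = (kF/kS) × f(b).

A small ratio can thus mean either poor transfer or a small f. Replication cannot separate them, and a constant f leaves time courses linear. BSA probably raises f by occupying fibre surfaces, but this can take about 3%, thirty times the laboratory's dose. The procedure follows from that.

1. Vary b through 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v). Use about 20 µl per 20 mg of flax throughout, because loading determines the protein supplied per unit of surface.

2. Repeat on xyloglucan. Stabilisation increases E and lifts both rates, whereas an increase in f lifts only the flax rate.

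3. Examine retention independently. For each b, hold enzyme on flax overnight in humid air with no acceptor, elute for about six hours in buffer, and assay on xyloglucan. Recovery is eluted activity divided by that of enzyme treated identically without flax. An upward trend with b supports adsorption, but recovery is not itself f.

4. Judge the enzyme at the lowest b where the flax rate is nearly maximal, and record that value. While the ratio depends on b, it cannot be read as preference.

5. Address kF separately by titrating and reporting both untreated flax and flax pretreated with 6 M NaOH, at one temperature. Residual hemicellulose can also depress transfer.

6. Evaluate activating additives in high BSA, since any protein might merely raise f.

The mechanism is unproven and the dose may not carry over to flax, so these measurements must decide. The final ratio still reflects the material and conditions as well as the enzyme.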